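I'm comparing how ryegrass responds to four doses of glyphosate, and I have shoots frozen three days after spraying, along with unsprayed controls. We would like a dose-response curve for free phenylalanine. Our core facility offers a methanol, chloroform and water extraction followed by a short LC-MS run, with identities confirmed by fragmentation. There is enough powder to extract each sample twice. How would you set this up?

A quick run could understate a fall in phenylalanine, or even show a false rise. Glyphosate can increase arogenate, about half of which becomes phenylalanine when phases are split with water. Your sprayed plants would then gain signal that the controls do not.

Extract 30–40 mg for an hour on ice in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, and centrifuge cold. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. This buffer is the essential change. Vortex, spin, freeze-dry the top layer, and take it up in 100 µL of 80% methanol containing 1 mM NaOH.

Ask the facility for zwitterionic HILIC. Arogenate also converts in the instrument and then fragments just like phenylalanine, so assign the true peak by a standard's retention time.

The size of the error in ryegrass is uncertain. Process your spare portions with water and no NaOH. If they show more phenylalanine and less arogenate, conversion is occurring.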